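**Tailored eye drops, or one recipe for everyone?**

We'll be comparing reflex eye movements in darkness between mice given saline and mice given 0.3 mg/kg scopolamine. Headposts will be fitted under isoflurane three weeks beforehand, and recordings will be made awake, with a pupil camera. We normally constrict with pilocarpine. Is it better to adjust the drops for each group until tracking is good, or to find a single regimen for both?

**Best answer**

Lingering anaesthetic is the usual concern with these reflexes, but three weeks disposes of that.

Notice instead that only one group will have the drop's receptor blocked. Wherever that happens, tuning each group separately leads to different medication, which becomes confounded with the treatment.

Scopolamine obstructs pilocarpine at the muscarinic sphincter, so you'd escalate in those mice alone. You could still have wide pupils, and would blame scopolamine for any side effects of the extra drops.

Choose a single regimen that also restrains the adrenergic dilator: brimonidine 0.2%/timolol 0.5% together with pilocarpine. It reportedly succeeds where pilocarpine by itself doesn't. Pilot it under scopolamine in darkness, provisionally with 1–2 μL at injection, as much 1–2% pilocarpine five minutes afterwards, and a 15-minute wait. Use the final recipe in controls and baselines too. Pupils may still differ between groups, so log their diameters and correct your calibration accordingly.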